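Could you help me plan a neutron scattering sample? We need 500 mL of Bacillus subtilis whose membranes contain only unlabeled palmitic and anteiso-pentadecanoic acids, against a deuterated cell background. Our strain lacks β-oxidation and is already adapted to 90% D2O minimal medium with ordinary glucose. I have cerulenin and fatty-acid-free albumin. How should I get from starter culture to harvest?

Heavy-water stress is the obvious fear, but your cells are already accustomed to that medium.

The harder part is knowing when a replacement is finished, given that the original source is merely inhibited. It is tempting to calculate this, but the calculation follows inherited molecules alone and so gives the earliest possible finish. Here it promises 99.75% replacement after two 1:20 passages, whereas you should expect five to eight for clearance and adaptation. Continued synthesis is a plausible but unproven reason. Any chains made by your cells will be partly deuterated, so harvesting too soon would leave less contrast than your model assumes.

Titrate the cerulenin, starting near 50 µg/mL, to a dose that stops growth unless fatty acids are supplied, and prepare it fresh each time. Feed 8 mg/L of each acid with 10 g/L albumin, diluting 1:20 whenever the OD600 reaches 0.8–1.0. At every passage, inoculate a cerulenin flask without fatty acids to confirm the block, and analyze methyl esters from the fed culture by GC/MS. Scale up when iso-branched chains and anteiso-17:0 have disappeared. Then analyze the harvest too, and calculate contrast from its measured composition.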